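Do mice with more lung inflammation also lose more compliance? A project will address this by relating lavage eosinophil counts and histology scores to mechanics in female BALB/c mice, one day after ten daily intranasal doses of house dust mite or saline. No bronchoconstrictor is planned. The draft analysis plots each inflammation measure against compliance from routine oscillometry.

**1. Why could these plots mislead?**

Oscillometric compliance stays close to normal in such mice despite their inflammation, and partial loops from air-filled lungs change only slightly. Full-range loops from degassed lungs, however, give values about a third below control. A flat oscillometry plot therefore cannot show that inflammation is unrelated to every kind of compliance.

**2. How should the mechanics data be collected?**

Choose full-range compliance in advance as the primary mechanical variable. Record the smaller maneuvers first. Then, under deep anesthesia, carry out terminal degassing by oxygen absorption, inflate in a ramp to 40 cmH₂O, and deflate to −10 cmH₂O. Collect lavage and tissue afterward, since lavage itself alters mechanics.

**3. What would a correlation mean?**

It would link inflammation to compliance in that particular maneuver. It would not prove that eosinophils stiffen tissue, since poor reopening of collapsed, inflamed lungs is one possible source of the deficit. Plot the counts and scores against full-range compliance, and carry that exact term into both the axis title and the conclusion.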